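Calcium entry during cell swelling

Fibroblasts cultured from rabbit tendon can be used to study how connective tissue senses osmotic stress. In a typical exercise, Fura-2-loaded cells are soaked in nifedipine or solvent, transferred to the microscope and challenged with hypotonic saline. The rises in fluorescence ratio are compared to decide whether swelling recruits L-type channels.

Each trace reflects both the challenge and whatever happened during soaking. In certain non-excitable cells, nifedipine itself increases Ca²⁺, which can make later responses look blocked. Whether tendon cells do this needs checking. Start with isotonic saline containing 50 mM KCl, because an L-type role is unlikely in responsive cells that ignore depolarisation. Where entry occurs, image fresh cells for two minutes before, and five to ten minutes during, perfusion of 1 µM nifedipine or solvent. Apply hypotonic saline only after a flat recording. Any drug-induced increase calls for a chemically different blocker, vetted the same way.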